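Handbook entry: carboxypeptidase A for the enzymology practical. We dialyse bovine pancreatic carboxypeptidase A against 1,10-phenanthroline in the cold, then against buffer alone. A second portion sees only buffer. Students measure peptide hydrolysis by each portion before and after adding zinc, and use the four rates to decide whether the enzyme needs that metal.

The usual approach reads zinc rescue as zinc dependence, which can mislead if the chelator causes lasting inactivation. That happens with the collagenase T peptidase domain: overnight phenanthroline losses resist zinc, calcium and both, whereas EDTA losses reverse with both metals together. Our enzyme, however, is carboxypeptidase A, whose recovery after phenanthroline is well established and needs no calcium. Proceed as usual.

1. Dialyse out the phenanthroline thoroughly, because leftover chelator competes for added zinc.
2. Use metal-free buffer and plasticware, because stray zinc reactivates the enzyme and raises the baseline.
3. Incubate each portion with and without a slight molar excess of zinc. Avoid a large excess, which inhibits.
4. Measure initial rates at equal protein concentrations, so that handling losses do not resemble inactivation.
5. Divide each rate by that of the zinc-supplemented control, which represents fully loaded enzyme. Read loss followed by rescue as zinc dependence.

Reports of lasting chelator damage vary between labs, so confirm recovery on one aliquot before class.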